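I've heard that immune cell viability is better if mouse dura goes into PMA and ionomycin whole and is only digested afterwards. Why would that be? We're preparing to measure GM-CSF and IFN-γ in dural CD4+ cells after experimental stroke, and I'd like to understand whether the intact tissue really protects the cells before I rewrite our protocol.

The difference is substantial for dural immune cells taken together, but its cause is unsettled, with the order itself a likely candidate. Freshly digested cells may be too stressed to tolerate hours of stimulation. Alternatively, digesting and filtering at the end may remove cells that died in culture, making the sample look healthier without giving you more survivors.

What matters for your study is whether you gain usable CD4+ cells. Set aside a few matched duras and run the two orders in parallel from the same reagent mixes, each with unstimulated controls. Start with four hours of stimulation plus secretion blocker and half an hour of collagenase D and DNase I. Pool whatever cells remain in the whole-tissue wells with their digests, and use beads to obtain absolute counts.

If only the live percentage rises, that points to removal of dead cells, and your existing protocol can stay. Keep it also if suspensions perform better. If the live CD4+ count rises and both cytokines stain at least as well, rewrite it to stimulate whole.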